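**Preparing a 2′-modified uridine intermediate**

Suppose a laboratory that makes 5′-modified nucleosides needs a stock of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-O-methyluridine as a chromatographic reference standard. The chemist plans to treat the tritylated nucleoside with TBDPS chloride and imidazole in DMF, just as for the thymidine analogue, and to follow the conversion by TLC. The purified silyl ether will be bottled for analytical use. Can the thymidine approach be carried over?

It can. Borrowing from thymidine goes wrong when 2′-O-methyluridine or 2′-deoxy-2′-fluorouridine is oxidized at the 5′ position and treated with CBr₄/PPh₃. With the base unprotected, that chemistry gives extremely low yields and a highly polar compound, so a route with a benzoyl on N3 is used instead.

The present preparation ends at the 3′-silyl ether and involves neither an aldehyde nor an olefination. Both uridines undergo 3′-silylation well with the uracil free, as they do routine solid-phase synthesis. The chemist should leave the base unprotected and silylate as planned.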